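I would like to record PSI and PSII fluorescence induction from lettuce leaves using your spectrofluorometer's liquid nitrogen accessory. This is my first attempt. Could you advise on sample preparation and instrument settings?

Freeze a dark-adapted leaf disc in darkness, then record its fluorescence rise under weak blue light at 690 nm for PSII and about 750 nm for PSI. Each disc gives only one induction, because PSII does not fully reopen at 77 K, so make all adjustments on spares.

To prepare the samples:

- Dark-adapt fresh, green outer leaves for 30 minutes, and work under very dim green light.
- Cut discs to fit the holder, avoiding large veins. Allow five or six per treatment.
- Blot them dry and mount them flat, upper surface towards the beam. Clamp gently, as frozen lettuce cracks easily.
- Plunge the holder into liquid nitrogen and wait for vigorous boiling to stop. Wear eye protection and cryogenic gloves, ventilate the room, and never seal the dewar.

The controls vary by model, but these are good starting settings:

- Use time-based acquisition and front-face geometry, angled so that reflected light misses the detector.
- Excite at 440 nm with a 2 nm bandwidth, attenuated to roughly 5 to 10 µmol photons m⁻² s⁻¹.
- Set a 5 nm emission bandwidth and add a long-pass filter near 600 nm.
- Sample every 10 to 20 ms, starting before the shutter opens, and continue to a plateau, allowing a few minutes.
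- Fix the gain with the maximum signal well within the linear range.

Record both wavelengths together if your configuration allows. Otherwise, dim the light and alternate between them, or use neighbouring discs.

Subtract the dark baseline, take Fo at shutter opening and Fm at the plateau, and calculate (Fm − Fo)/Fm. Expect roughly 0.7 to 0.8 for PSII and 0.2 to 0.4 for PSI, whose small rise mainly reflects transfer from PSII plus overlapping PSII emission. Although PSI peaks at 735 to 740 nm, PSII's share is usually smallest near 750 nm and grows again beyond it, as its tail outlasts the PSI band. To check this for your lettuce, first measure the ratio on spare discs every 10 nm from 730 to 780 nm and use the wavelength where it is lowest.

A flat trace usually means light reached the disc early or the rise was too fast to catch. Spikes suggest bubbling around ice crystals, so start with a thoroughly dry dewar.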